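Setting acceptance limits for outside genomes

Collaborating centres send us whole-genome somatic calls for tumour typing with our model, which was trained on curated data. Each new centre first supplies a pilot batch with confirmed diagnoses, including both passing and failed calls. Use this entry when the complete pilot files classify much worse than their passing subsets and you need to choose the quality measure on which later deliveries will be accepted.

A limit on total failed calls can mislead, because one recurring artefact may do more harm than all the others together.

1. Score both pilot versions with a fixed model, averaging any subsampled runs, to establish the gap.
2. Compare failed, passing and training spectra across the 96 trinucleotide classes within each tumour type. An excess shared by unrelated cancers suggests a technical source.
3. Check the top classes for single-base repeats, since context helps separate false calls from real ones.
4. Strip out each suspect alone and rescore, because abundance does not prove harm. Its share is (new accuracy − unfiltered accuracy) / (filtered accuracy − unfiltered accuracy). Shares can reach about four-fifths, but evidence is sparse, so measure each centre separately.
5. Verify on held-out cases against removing equally many other failed calls, to exclude a simple effect of numbers. Try cumulative removal if nothing dominates.
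6. Base the limit on any confirmed artefact's fraction of calls, so that it tracks the damage. Still filter fully before typing, since the remaining failures also cost accuracy.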